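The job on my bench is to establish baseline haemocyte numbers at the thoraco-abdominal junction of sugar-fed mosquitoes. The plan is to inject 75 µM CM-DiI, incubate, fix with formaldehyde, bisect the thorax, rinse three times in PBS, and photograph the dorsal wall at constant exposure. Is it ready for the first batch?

I'm relying on a dye to discriminate between tissues after I've sliced through one of them. Damage can let a bystander tissue take up a label it normally excludes, and small bright objects then vanish against it.

Here the blade goes through flight muscle, directly beside my cells. The baseline would come out low, and later experiments would inherit the error. I can't assume that fixing or rinsing prevents this.

Disrupted flight muscle takes up CM-DiI and masks nearby haemocytes, so I'm dropping the bisection. I'll add 0.75 mM Hoechst to the injection, give the live mosquitoes 20 minutes at 27°C, and cold-anaesthetise them. Each goes on a slide whole, back upwards, wings moved clear and thorax uncompressed. I'll count the junction straight away by focusing through the dorsal cuticle. Any anatomy that needs a blade can wait until the count is recorded.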